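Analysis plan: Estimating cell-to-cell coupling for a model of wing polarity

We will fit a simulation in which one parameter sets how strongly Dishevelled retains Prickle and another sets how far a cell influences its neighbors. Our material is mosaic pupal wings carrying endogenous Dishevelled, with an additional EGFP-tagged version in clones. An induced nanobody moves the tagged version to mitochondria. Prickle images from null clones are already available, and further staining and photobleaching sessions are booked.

Perturbation size. We will not equate functional loss with the tagged fraction, because capturing that fraction can disrupt the untagged pool's complexes too. Residual junctional Dishevelled will be measured by staining. Null images will be excluded from the retention fit, as their largely junctional Prickle would understate dependence.

Time. Retention will be fitted to wings fixed directly after induction. Subsequent hourly samples will inform recovery only, with separate membrane and asymmetry scores. Pooling them would dilute a release that can fade within an hour.

Distance. Cytoplasmic Prickle will be read in equal circles away from membranes, indexed by cell row from the clone edge, and averaged by wing. Proximal and distal profiles will be fitted separately against the distant baseline. Normalizing to adjacent cells would subtract the distal spread that constrains coupling.

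Stability. Each partner's stable amount will be prebleach intensity × (1 − normalized recovery plateau).

Validation. We will require negative heat-only, effector-only and uninduced controls, intact junctions, unchanged partner totals and confirmation by protease. Because dosage effects are poorly established, we will refit with one and two endogenous copies.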